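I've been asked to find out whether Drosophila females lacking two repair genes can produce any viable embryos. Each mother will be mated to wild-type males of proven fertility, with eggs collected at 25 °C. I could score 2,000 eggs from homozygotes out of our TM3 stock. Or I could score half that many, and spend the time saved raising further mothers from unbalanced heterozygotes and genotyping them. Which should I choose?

Sterile fathers would be most people's worry, but these males are proven.

What bothers me is that the first option reaches the genotype by only one road. Whatever comes with that road is present in every subject, so a larger sample sharpens the estimate without telling me what caused it. Here the road is the TM3 stock. If it contributes to embryo death, I could call the gene pair indispensable when it isn't.

That is only a suspicion in flies, but worms give me grounds to check. C. elegans mus-81; him-6 and slx-1; him-6 mothers give no viable progeny when derived from him-6/nT1, yet about 15–20% when the chromosome I mutation was balanced over hT2. Neither kind of mother still carries a balancer, and nobody knows why they differ. For those strains, hT2 is the one to use.

So I'll take the second option and score the two groups side by side. Two zeros would support complete lethality. If they disagree, I'll report both and test a second allele. Until then, any zero goes in my notebook as specific to the TM3 stock.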